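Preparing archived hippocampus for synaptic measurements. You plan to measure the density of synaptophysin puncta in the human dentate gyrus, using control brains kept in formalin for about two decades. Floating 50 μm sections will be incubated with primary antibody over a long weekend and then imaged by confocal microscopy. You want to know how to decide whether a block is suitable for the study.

Most people stain once, turn up the laser if the puncta are dim, and then reject the block. More laser power also brightens autofluorescence, and rejection may waste good tissue. Weak or surface-limited labeling after one 72-hour incubation occurs with some antibodies in long-fixed human brain. Repeating the primary improves it with neither retrieval nor clearing, and two rounds are enough for usable labeling with some synaptic antibodies.

If the first section looks poor, stain two adjacent ones. Stop one after 72 hours at 4 °C. Move the other into fresh primary at the same working dilution on days three and six, and stop it on day nine. Wash each and apply secondary when its primary incubation ends. Include a section with no primary to reveal background.

Using one set of acquisition settings, compare puncta with their surroundings near the surface and halfway down. When there is no gain, turn to antigen retrieval or a different antibody. When the nine-day section shows more distinct puncta, retain the block and stain it with the added rounds.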